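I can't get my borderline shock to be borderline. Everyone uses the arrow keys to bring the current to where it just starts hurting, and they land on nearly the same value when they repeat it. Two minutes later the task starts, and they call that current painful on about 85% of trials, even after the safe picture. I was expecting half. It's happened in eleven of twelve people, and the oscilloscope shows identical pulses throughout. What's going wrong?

Most likely, you're calibrating a shock they control and testing one they don't. Self-delivered, predictable shocks tend to hurt less, so people settle on a current that is above threshold once the computer takes over. Even a small overshoot tips most answers to "painful", and repeating the adjustment repeats the bias. Their repeatability may partly reflect remembering the setting or counting key presses.

Calibrate inside the task instead. Have the computer deliver shocks with the same timing and the same "painful or not?" question, using a neutral picture and hiding the current. Run two interleaved staircases for 30 to 40 trials in total, stepping down about 5% after "painful" and up after "not painful", and average the later reversals.

If you keep the arrow keys, pilot a downward correction in the real task. Aiming just below threshold may not be enough, even with fewer pulses per shock at test.

Two other causes are worth considering. The threat of stronger shocks, if you use them, can raise pain even on safe trials, in which case include them during calibration. Repeated pulses can also sensitise people, which calls for longer gaps and some warm-up shocks.

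Your existing data will help separate these. A rate near 85% from the first trials suggests control or context, whereas a climb from 50% suggests sensitisation. To test control directly, give a few pilots ten self-triggered and ten computer-triggered shocks at their chosen current, without pictures.

If it still drifts, adjust the current between blocks, equally for all pictures, aiming for 50% overall so that any picture effect survives. Go by task responses, because people can choose higher currents, as if habituating, while their task ratings climb.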